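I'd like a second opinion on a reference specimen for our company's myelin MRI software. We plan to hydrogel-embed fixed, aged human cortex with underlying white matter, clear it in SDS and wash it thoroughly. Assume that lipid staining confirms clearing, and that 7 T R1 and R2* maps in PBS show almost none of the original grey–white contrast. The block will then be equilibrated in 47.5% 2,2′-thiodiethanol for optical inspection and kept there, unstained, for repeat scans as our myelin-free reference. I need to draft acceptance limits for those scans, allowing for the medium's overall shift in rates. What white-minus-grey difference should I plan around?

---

The flat maps in PBS suggest a difference near zero, provided the new medium shifts both regions equally. Residual myelin is a small concern given the lipid staining. Aged tissue can retain iron, but enough to dominate relaxation should already have shown in R2* at 7 T.

The amount of thiodiethanol matters more. At 47.5% by volume it is about 4.6 M, contributing roughly 37 M of carbon-bound protons and 9 M of hydroxyl protons, against about 58 M from water. A third of the protons therefore belong to methylene groups, resonating roughly 300 and 600 Hz from water. Their signals will beat against water every few milliseconds and recover at their own rates, so ordinary fits will return apparent values that depend on local solvent composition and sequence timing.

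Those effects would largely cancel if cleared grey and white matter were the same material. However, SDS leaves different protein scaffolds behind, including densely packed axonal structures in white matter. In PBS, mobile water may barely distinguish them. A more viscous mixture slows molecular motion, adds hydroxyl exchange, and may shrink or penetrate the two scaffolds unequally. The difference need not be large, since a 2% change in relative signal across 20 ms of echoes reads as about 1 per second in R2*. Subtracting the bath's rate would not remove it.

There is thus a substantial risk that grey–white contrast reappears without any myelin. Plan around a nonzero, protocol-specific offset. Faster rates in white matter seem more likely, but the sign is uncertain and the PBS maps cannot supply the size. Before fixing limits, scan the block in thiodiethanol until the difference plateaus, holding temperature, orientation and sequence constant. Then centre acceptance on that measured difference, allowing about three standard deviations of repeat scans, and treat it as the specimen's baseline rather than as myelin.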